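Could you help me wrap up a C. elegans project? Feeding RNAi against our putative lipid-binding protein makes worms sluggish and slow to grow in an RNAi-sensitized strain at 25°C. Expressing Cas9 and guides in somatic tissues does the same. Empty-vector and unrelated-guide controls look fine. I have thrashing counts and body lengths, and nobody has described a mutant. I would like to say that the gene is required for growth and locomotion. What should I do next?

Make heritable nulls before saying that. Worms become slow and small for many reasons, so your two treatments could match through unrelated side effects.

Sequence two independent deletions that abolish the protein, outcross them, and measure thrashing and length at 25°C. Matching defects support a requirement, ideally confirmed by rescue. If the nulls are normal, repeat each treatment in null and gene-intact worms, keeping the sensitizing background the same. Genetic compensation predicts that nulls will be spared. If they still sicken, that reagent is producing an artifact. Meanwhile, call the requirement unconfirmed.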